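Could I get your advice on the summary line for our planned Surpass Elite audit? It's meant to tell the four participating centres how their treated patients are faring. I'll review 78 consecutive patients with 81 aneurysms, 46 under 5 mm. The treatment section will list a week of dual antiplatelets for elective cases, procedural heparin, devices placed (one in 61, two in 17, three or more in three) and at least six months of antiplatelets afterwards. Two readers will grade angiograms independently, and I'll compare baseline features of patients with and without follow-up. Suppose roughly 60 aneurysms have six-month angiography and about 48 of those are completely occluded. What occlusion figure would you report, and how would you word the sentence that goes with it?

I start with 48 of 60, which is 80%, and ask how those 60 differ from the 81 treated. Missing scans cancel out only if they are unrelated to outcome. That is plausible for scheduling or travel, but less so after death or disabling stroke, and a baseline comparison cannot reveal events after treatment. The extreme limits are 48/81 (59%) and 69/81 (85%). More realistically, even if only 60% of the missing 21 were occluded, the overall figure would be about 75%. I would therefore keep 80%, attach it explicitly to imaged aneurysms, and record why each scan is missing.

Could overlapping devices, with their extra metal coverage, be hiding poor single-device results? Only 20 aneurysms received more than one. Even if all 20 were imaged and occluded, the single-device rate would be 28/40, or 70%. That leaves little room for concealed failure, and the centres want the results of their actual practice, so pooling is appropriate.

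I also notice that 57% of the aneurysms are under 5 mm. Small aneurysms tend to close more readily, which could flatter a comparison with a series of larger ones, but it does not distort a description of these centres' own patients.

So I would report 80%, worded like this: "Among 78 consecutive patients with 81 aneurysms (46 under 5 mm) treated with one or more Surpass Elite devices, complete occlusion was seen in 48 of the 60 aneurysms with six-month angiography (80%; 95% CI approximately 68–88%); the other 21 (26%) had no six-month angiogram." I would follow it with the reasons for missing imaging and with deaths, strokes, bleeding and functional status for the 78 patients, since occlusion is only part of how they are faring.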